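When a score can be earned in two ways, whatever has more of the unintended way looks better than it is. Neuroscientists seek excitatory connections by scoring how well one neuron's firing predicts another's activity. But predicting silence earns points too, so unconnected pairs crowd the top ranks until those with negative correlations are discarded.

Now take a problem in hearing.

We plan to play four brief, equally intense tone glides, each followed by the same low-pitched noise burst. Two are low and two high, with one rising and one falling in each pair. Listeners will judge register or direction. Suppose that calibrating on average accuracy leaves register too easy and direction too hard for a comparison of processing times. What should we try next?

Before turning up the noise, ask what else earns correct answers. As with the neurons, an absence can be informative. Low noise probably hides low glides best, so a listener who hears no tone can answer "low" and usually be right. That tactic is useless for direction, and register would seem to be processed sooner. For sounds this is a suspicion to check. Nor can we simply discard the offenders, since lucky guesses look like other correct answers.

A shared masker doesn't guarantee a fair comparison, so measure detection next. Ask only "tone or no tone?", omitting it on half the trials. Compute d′ for each glide and listener at intermediate delays. Adjust individual levels until detection is similar, retest, and keep those levels for both judgements.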